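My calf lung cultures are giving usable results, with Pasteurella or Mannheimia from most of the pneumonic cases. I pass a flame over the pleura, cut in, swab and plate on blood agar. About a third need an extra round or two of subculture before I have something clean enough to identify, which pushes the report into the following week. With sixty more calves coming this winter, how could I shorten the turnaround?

I'd change the surface sterilisation first. A passing flame barely heats wet pleura, so the blade probably carries surface organisms inward. Press a red-hot spatula on the lung for a few seconds until the patch is dry and brown, cut through it with a fresh sterile blade, and swab a centimetre or two down without touching the edges. Sample the advancing margin of consolidation, away from large airways, and before opening the gut. For small pieces, dip a block in alcohol, flame it, and plate from a freshly cut face.

Next, make sure the first plate gives you isolated colonies. Lung swabs are heavily loaded, so roll the swab over one small area only, then streak four quadrants with a fresh loop for each. Use a whole, well-dried plate per sample. Incubate at 35 to 37 °C in 5% CO2, which also helps Histophilus, and add a MacConkey to sort out coliforms. Pick colonies at 18 to 24 hours, before neighbours merge, and keep the plates for a 48-hour reading.

Your current mixed plates will show where the trouble lies. Assorted environmental colonies suggest surface contamination, while confluent growth means too much inoculum. Coliforms or swarming Proteus suggest a stale carcass, so push for same-day sampling and prompt chilling, and use firmer agar if swarming persists. Two or three respiratory pathogens together are often a true mixed infection, so subculture each separately on the first morning. If Gram-positive overgrowth remains a problem, add a blood plate containing bacitracin or vancomycin alongside the plain one.

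If you can get access to MALDI-TOF, one isolated colony from the primary plate usually gives an identification the day after necropsy. Otherwise, send a preliminary report on colony appearance, Gram stain, oxidase and spot indole (P. multocida is positive, Mannheimia negative). Try the old and new methods side by side on the next five calves, and freeze some lung from each for PCR if culture disappoints.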